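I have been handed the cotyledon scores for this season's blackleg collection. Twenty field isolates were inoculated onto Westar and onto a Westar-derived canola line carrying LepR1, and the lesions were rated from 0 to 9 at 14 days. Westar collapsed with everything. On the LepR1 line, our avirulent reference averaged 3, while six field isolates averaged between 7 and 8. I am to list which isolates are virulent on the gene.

I should enter those six as undetermined and retest them on LepR1 in a background that expresses it strongly, such as a Topas introgression line. A cutoff of 6 would label them all virulent, but the score reflects the whole plant. A Westar background can weaken this resistance until an avirulent isolate reaches 7 or 8, when a better host would hold it near 3 or 4.

Doesn't our reference rule that out? No, because the weakening differs among isolates, and some stay well contained even on a poor line.

So I need verified homozygous seed, checked with several known avirulent isolates, which should score about 2–5, and a virulent one, which should exceed 8. I will rate about 32 lesions on eight seedlings at 10 and 14 days. Each isolate also goes on plain Topas, where it must exceed about 8 by day 14. If the new line clearly restricts it, I will write avirulent. If disease approaches that on plain Topas, I will write virulent.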